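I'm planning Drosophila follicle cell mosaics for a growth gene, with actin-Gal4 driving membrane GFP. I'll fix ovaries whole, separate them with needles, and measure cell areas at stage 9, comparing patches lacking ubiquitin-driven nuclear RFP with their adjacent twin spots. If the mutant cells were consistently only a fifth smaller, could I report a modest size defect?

A mild defect does raise the question of whether the label picks out the right cells, since labels can change their meaning between settings. Naming neurons by dye uptake, for instance, probably misidentifies them when carried from one worm species to another. In actin-Gal4 MARCM, normal follicle cells can turn green from stage 6, probably by overpowering Gal80, and water down a strong phenotype.

That error requires genotype to be read from Gal80's repression of Gal4. Your GFP only draws outlines. Genotype comes from ubiquitin-driven RFP, supported by twin spots, so the stage 6 limit doesn't apply. Measure as planned, and report a modest size defect in those clones.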